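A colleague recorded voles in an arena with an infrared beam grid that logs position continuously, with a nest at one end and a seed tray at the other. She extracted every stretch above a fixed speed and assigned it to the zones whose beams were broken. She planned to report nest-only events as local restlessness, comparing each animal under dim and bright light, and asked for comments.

The review questioned whether those events were local. A vole returning from the tray may exceed the cutoff only near home, and lighting could shift that point without altering the route. She should include roughly one second of beam positions on either side of each event, then score nest, tray, both or neither again. The lighting comparison should be shown both ways, with travel judged from the lengthened records. Since one second is only a first guess, she should check when speed returns to baseline around the events.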